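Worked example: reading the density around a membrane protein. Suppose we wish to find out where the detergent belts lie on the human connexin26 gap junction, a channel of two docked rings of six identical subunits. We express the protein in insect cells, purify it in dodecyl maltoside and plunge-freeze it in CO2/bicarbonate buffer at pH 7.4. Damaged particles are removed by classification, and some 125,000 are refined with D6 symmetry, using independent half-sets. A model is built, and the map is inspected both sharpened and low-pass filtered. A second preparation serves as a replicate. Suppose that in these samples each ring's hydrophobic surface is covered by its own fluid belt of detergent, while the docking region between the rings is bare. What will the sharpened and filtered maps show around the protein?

I'm comparing detergent with protein in the same map, and they behave differently on averaging. Protein atoms repeat their positions, whereas fluid detergent molecules do not. Could the belts therefore vanish? Their fine detail will, but each belt occupies the same zone on every particle, so its envelope survives. Maltoside headgroups scatter more strongly than the surrounding ice, giving visible contrast even though the alkyl interior is weak.

Sharpening doesn't treat the two equally either. It boosts fine detail, which is signal for protein but mostly noise for detergent, and a replicate would share that effect. This changes how the belts look without moving them.

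Could D6 invent a belt? It would copy one onto a bare ring, but here both rings have their own, so it only smooths irregularities. The extracellular docking region is also long enough that moderate filtering should not merge them.

I expect the map filtered to roughly 8–10 Å, at a lower contour, to show two separate, smooth belts, one around each ring's transmembrane region, with a bare waist between. The sharpened map will show crisp protein with faint, fragmented or no belt density at the usual contour, perhaps with a few ordered chains against the protein.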